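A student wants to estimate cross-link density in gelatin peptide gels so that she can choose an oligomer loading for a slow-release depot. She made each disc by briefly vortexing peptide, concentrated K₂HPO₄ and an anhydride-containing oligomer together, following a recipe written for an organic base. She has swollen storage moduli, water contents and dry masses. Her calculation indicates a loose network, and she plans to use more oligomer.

**1. Do these moduli justify more oligomer?**

They do not yet. At a given swelling and temperature, estimated cross-link density is proportional to modulus, so preparation faults carry straight through. Concentrated phosphate forms a precipitate with the peptide, and her reaction probably began before it dissolved. The resulting uneven gel can be weak despite having enough oligomer.

**2. How should she remake the discs?**

She should blend four volumes of 37.5% (w/v) peptide with one of 0.87 M K₂HPO₄ for at least 30 s, continuing until fully transparent. Five volumes of oligomer in DMF go in last, followed by a 5 s vortex and prompt casting. Saving phosphate for the end would leave the precipitate to dissolve during cross-linking, while using less would leave fewer reactive amines.

**3. When can she choose the loading?**

She can recalculate once the new discs have cured, allowing for roughly threefold slower gelation. Support for this mixing order is narrow, so she should first check that modulus, water content and salt-corrected dry mass broadly match organic-base controls.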